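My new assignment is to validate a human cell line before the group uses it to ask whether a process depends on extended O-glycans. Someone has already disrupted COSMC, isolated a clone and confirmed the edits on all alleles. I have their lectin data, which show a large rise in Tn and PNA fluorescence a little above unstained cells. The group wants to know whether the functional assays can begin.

What would we conclude if the process carried on normally? We would say it doesn't need Core 1, and that only follows if Core 1 is gone. Sequencing can't promise me that. COSMC2, long taken for a pseudogene, apparently gives C1GALT1 a little folding help when COSMC is missing. Even perfect editing could leave some product.

Above all, then, I need a proper baseline. Unstained cells tell me nothing about stray PNA binding, whereas a C1GALT1 knockout in this line would. I'll treat that control, the parent and our clone with neuraminidase to uncover sialylated Core 1, then run them at identical cytometer settings. My measure will be (clone − control) / (parent − control), which is relative binding and says nothing exact about the share of glycans extended.

A few fully bright cells would suggest a mixed culture. If the whole population shifts slightly, I'll delete COSMC2 too, with guides and primers that distinguish the homologs, and see whether the shift disappears. I can't assume it will, as the evidence is lectin-based and covers few cell types.

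Until then, I'll record "strongly reduced". Assays that require absence should use a verified synthase knockout or double chaperone knockout.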